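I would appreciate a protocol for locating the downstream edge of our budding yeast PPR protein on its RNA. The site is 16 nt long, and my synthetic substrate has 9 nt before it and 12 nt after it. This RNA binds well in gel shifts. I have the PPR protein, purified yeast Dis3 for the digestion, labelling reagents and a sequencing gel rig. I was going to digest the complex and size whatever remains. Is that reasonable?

Fragments in this experiment arise when an exonuclease enters at the 3′ end and shortens the RNA until bound protein blocks it. With a 5′ label, the fragment's length tells you where the enzyme stopped.

A downstream flank can be a liability with PNPase, which may engage on it and drive through a short bound site. That is why a first PNPase test uses RNA ending 0–1 nt after the site. You are using Dis3, which can stall where PNPase does not, and mapping requires a tail to trim. Go ahead with your design.

1. Label the 37-nt RNA at its 5′ end, leave the 3′ hydroxyl free and purify the full-length material.
2. Incubate trace RNA with about 1 µg protein in 15 µL for 20 minutes on ice. Set up lower and higher doses too.
3. Prepare controls containing untreated RNA, protein without Dis3, and BSA with Dis3. Also include a similar nonbinding RNA with both protein and Dis3.
4. In a magnesium-containing buffer suited to your Dis3 preparation, find an enzyme amount and time that just clear the free RNA. Digest the samples under those conditions.
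5. Stop the reactions with formamide and EDTA, heat them, and run a denaturing gel beside suitable RNA size markers.
6. Look for a shorter band that strengthens with protein dose and is absent from the controls. Its expected length is the upstream flank plus the site plus 3–5 nt, which is 28–30 nt here.
7. Subtract 3–5 nt from the measured length to estimate the edge, since the enzyme stops a little short of the site. Report it as a range.

These expectations have a narrow basis, and stalling results vary between labs, so check that your band holds its position over a short time course. A stable band locates binding in vitro, but it does not show that the protein stabilizes the transcript in cells.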